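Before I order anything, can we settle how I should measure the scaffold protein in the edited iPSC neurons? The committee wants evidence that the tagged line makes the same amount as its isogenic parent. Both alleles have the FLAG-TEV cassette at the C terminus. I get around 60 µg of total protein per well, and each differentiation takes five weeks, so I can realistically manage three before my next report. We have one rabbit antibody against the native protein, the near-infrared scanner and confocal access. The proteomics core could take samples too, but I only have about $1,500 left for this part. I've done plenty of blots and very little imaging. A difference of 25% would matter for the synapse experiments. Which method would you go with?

I'd use quantitative near-infrared Westerns with the native antibody, normalized to total protein, after removing the tag with TEV. Even a small tag can sometimes distort a band and mimic reduced abundance. First check that the epitope is away from the C terminus.

Lyse without SDS, heat or cysteine-alkylating inhibitors. Split both lines into TEV and mock aliquots. Start with 1:50 TEV to protein by mass (pH 8, 1 mM DTT, one hour, 30°C), increasing until anti-FLAG signal disappears. The parent's signal should stay unchanged.

Run a 2.5 to 30 µg dilution series of both lines to find the linear range, then load within it, probably 10 µg. Grow the lines side by side, harvest three wells each per differentiation at the same age, and blot a neuronal marker to check comparable cultures.

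Treat each differentiation as one replicate and report the cleaved tagged/parent ratio with its 90% confidence interval, which should fall within 0.75 to 1.25. Three replicates may leave it wider, so freeze spare lysate.

Targeted mass spectrometry is better if the antibody proves unsuitable, but get a quote first. Use confocal to cross-check levels and synaptic localization.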